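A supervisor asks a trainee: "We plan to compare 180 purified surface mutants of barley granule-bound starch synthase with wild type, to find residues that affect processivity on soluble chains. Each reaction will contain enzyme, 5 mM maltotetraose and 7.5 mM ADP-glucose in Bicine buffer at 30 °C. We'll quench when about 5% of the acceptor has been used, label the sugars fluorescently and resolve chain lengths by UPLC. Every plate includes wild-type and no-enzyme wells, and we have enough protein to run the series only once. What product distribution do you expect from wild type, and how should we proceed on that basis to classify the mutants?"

Let's start with what an enzyme that releases its chain after every transfer would give. Using 5% of the maltotetraose means extending 0.25 mM of it. If all short chains are similarly good acceptors, additions follow a Poisson distribution with a mean near 0.05, so about 97.5% of the product is maltopentaose, 2.5% is maltohexaose, and almost nothing is longer. A processive enzyme would give a longer tail. ADP-glucose is ample and low conversion limits rebinding, so the assay can distinguish these cases.

Which should we expect? Granule-bound synthase is known for processive elongation, but that behaviour belongs to enzyme inside a granule, surrounded by amylopectin. We have purified enzyme and a four-residue acceptor, with no matrix to help retain the chain while the cleft opens to exchange ADP for ADP-glucose. Release after each addition is therefore plausible. As far as we recall, the soluble enzyme does act distributively on short chains, with amylopectin promoting processivity, though that recollection needs testing for our preparation.

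If wild type already adds just one glucose per encounter, a mutant cannot add fewer and still make product. Mutants with weaker chain retention would give the same distribution at matched conversion, and we would wrongly classify their residues as irrelevant. Slower turnover would tell us only about activity, while a little extra maltohexaose could reflect a preference for maltopentaose. We could still detect large gains in processivity, but the plate controls would reveal this floor only as we spent our protein.

So we expect almost entirely maltopentaose, and the screen runs a serious risk of being blind to losses of processivity. We should hold the mutants and first test wild type alone, under the planned conditions and with longer acceptors or added amylopectin. We commit the series only to a condition that gives a tail clearly beyond the rebinding expectation, then classify mutants by that excess at matched conversion. If none does, we keep the proteins for another assay.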